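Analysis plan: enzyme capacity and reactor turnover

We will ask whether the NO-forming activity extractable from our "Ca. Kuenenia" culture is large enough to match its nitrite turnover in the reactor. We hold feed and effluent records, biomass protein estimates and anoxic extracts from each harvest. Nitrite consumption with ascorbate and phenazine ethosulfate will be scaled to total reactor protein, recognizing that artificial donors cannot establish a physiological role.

A quick assay on a shaker could understate capacity and suggest a false shortfall. Headspace helps, probably by removing NO, but agitation has been observed to decrease activity.

We will therefore incubate 0.3 mL reactions (20–40 µg protein/mL) unshaken in sealed, anoxic 20 mL vials, in darkness at 30 °C, sampling for two to four hours. Linear, blank-corrected consumption (µM/s) divided by protein (mg/mL) gives the nkat/mg used for scaling.

Because support for this precaution is sparse, we will check static against shaken replicates, each with enzyme-free blanks, and switch only if shaking proves better.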